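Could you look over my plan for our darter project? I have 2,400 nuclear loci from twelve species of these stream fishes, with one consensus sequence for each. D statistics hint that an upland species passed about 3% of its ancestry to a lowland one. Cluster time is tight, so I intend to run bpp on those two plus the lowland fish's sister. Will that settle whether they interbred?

No. With single sequences, decisive support for such weak introgression can appear or disappear as species and other gene-flow events are added, even when triplets agree.

Start twelve-species runs now, splitting the loci into random halves. Meanwhile, fit several triplets and five-species sets that include lineages with major gene flow elsewhere. Fit the five- and twelve-species sets with and without those events.

Claim introgression only if the Bayes factor stays above 100 throughout. Otherwise, report conflicting verdicts as unresolved. This sensitivity is documented for just one event, and the largest model isn't necessarily right.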